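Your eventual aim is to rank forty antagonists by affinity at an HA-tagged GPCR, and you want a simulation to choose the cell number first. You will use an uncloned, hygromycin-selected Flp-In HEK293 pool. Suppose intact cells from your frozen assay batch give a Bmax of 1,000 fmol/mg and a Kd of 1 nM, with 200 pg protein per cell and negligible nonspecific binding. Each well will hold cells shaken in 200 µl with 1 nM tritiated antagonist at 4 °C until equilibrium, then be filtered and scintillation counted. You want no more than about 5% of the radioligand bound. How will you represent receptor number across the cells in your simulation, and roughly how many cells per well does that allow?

A Bmax of 1,000 fmol/mg with 200 pg of protein per cell gives 0.0002 fmol per cell, or about 120,000 receptors. Each well contains 200 fmol of radioligand, so the limit is 10 fmol bound. Free ligand would then be 0.95 nM and occupancy about 0.49, allowing roughly 20.5 fmol of receptor. That corresponds to just over 100,000 cells.

The pool is uncloned, so individual cells may differ. Integration at one Flp-In site should narrow the spread, although some cells may be silent. More importantly, all cells in a shaken well share the same free ligand concentration at equilibrium. Every receptor has the same chance of being occupied, and total binding depends only on the sum of receptors. A broad distribution and a uniform population with the same mean give the same answer, and the measured Bmax already includes any nonexpressing cells.

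With only ten cells per well, that distribution would affect reproducibility. With 100,000, even a standard deviation equal to the mean contributes only about 0.3% variation between wells, far below pipetting error. At a million cells, about 38% of the ligand would be bound and binding would no longer rise proportionally with cell number. The proposed well lies in the nearly linear region.

Cold incubation slows binding, but equilibrium is stipulated, and 4 °C also suppresses receptor trafficking. Expression drift during passage is irrelevant because the measurements come from the frozen assay batch. They were also made on intact cells, so no correction for inaccessible receptors is needed. Competing antagonists will only reduce radioligand binding, making the well without competitor the limiting case. At an assumed 80 Ci/mmol, 10 fmol gives about 1,800 disintegrations per minute, which is workable.

I would give every simulated cell the same mean value of about 120,000 receptors, solve the binding equilibrium with ligand conservation, and use about 100,000 cells per well. That predicts 4.9% of the radioligand bound, and I am very confident in it given the stated inputs.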